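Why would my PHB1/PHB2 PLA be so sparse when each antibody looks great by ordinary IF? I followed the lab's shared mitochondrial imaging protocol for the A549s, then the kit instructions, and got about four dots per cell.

My best bet is that the shared protocol preserves mitochondria beautifully but leaves them too inaccessible for PLA. PHB1 and PHB2 form an abundant inner membrane complex, so four dots is very low. IF only needs antibodies to get in, whereas PLA also needs bulky oligo-linked probes and two enzymes to work there. Check the protocol for glutaraldehyde, long fixation or a mild detergent such as digitonin or saponin. I'd use 4% PFA alone for 10 to 15 minutes, then 0.2 to 0.5% Triton X-100 for 10 minutes.

Next, see whether it includes MitoTracker. Loading with Red CM-H2XRos at 500 nM can lower PLA counts even with green detection, though that's uncertain for other dyes and doses. Any label that overlaps your detection colour can also hide dots from both you and the software. Count on dye-free coverslips, and stain parallel ones to show localisation. The third possibility is the antibodies under PLA conditions. They may be too dilute in the kit's diluent, or their epitopes may be buried in the assembled complex. Try them overnight at 4°C, at the IF concentration and at three times that, and confirm that the probes match their host species.

To separate these in one run, compare the shared protocol, the same without dye, the PFA and Triton version, and PFA followed by five minutes in methanol at -20°C, keeping the last two dye-free as well. Include single-primary negatives and a pair that already works in your lab. If that pair also fails, suspect the ligase, polymerase or ligation buffer, or samples drying out. If only the harsher preparations rescue your signal, access was the problem. Count from z-stacks, since one confocal plane misses many dots.

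Should it stay sparse, run each primary alone with both PLUS and MINUS probes against its species. Plenty of dots from each points to the epitope pairing, so replace one antibody with one against a different region. Once it works, confirm specificity with siRNA against either prohibitin, bearing in mind that losing one also depletes the other.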